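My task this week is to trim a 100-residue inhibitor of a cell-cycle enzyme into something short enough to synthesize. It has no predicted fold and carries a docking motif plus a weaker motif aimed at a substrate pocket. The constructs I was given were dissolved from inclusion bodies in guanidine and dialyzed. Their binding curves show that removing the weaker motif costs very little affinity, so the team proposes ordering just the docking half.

I can't choose the cut from these curves. The weaker motif may look dispensable because guanidine destroyed local structure that positions it, and dialysis never repaired that. Docking would survive and hide the loss. Before ordering, I'll purify small batches of the full fragment and the deletion from the soluble fraction, cold and without denaturant. I'll compare wash-free affinities and, above all, displacement of a pocket-specific probe. Precedent is slim, so the old stock goes on the same plate. If only native full-length material competes well, trimming would discard the function we want.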